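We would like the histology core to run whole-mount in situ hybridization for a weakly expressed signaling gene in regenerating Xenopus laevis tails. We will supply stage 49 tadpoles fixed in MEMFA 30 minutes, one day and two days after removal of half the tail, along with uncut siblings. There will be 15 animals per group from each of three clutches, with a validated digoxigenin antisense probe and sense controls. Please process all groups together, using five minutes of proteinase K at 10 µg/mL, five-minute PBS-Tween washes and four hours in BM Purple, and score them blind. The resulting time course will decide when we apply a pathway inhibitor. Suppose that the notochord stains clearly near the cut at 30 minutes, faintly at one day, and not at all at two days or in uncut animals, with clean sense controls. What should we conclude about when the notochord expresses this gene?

By stage 49 the notochord is wrapped in a dense collagenous sheath, and both the probe and the antibody must get past it to produce color. Five minutes of proteinase K is a mild treatment for that barrier. So I have to consider whether the stained cells are the only ones expressing the gene or simply the only ones the reagents reached.

The groups differ in just this respect. At 30 minutes, the notochord has a freshly opened end. By one day, wound epidermis covers it and cells are gathering at the tip, and by two days I would expect it to be better sealed. In uncut animals it was never opened. A transcript present at a constant level could therefore give clear, faint and absent staining in exactly the order described, with the signal confined near the cut. Weak expression would make the effect more pronounced, since a modest loss of access could take it below detection.

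Could the early color just be reagent trapped in the wound? Short washes make that conceivable, but the sense probe should be trapped too, so the clean controls argue against it. They cannot tell me whether an unstained notochord was penetrated. Processing everything together, scoring blind and using three clutches make batch effects, observer bias and chance unlikely, but a barrier tied to healing would recur in every clutch.

Rapid induction by injury remains possible, since some genes respond within 30 minutes. However, the evidence for induction rests on the blank uncut notochord, which is the negative I trust least. The apparent shutdown at two days has the same weakness.

I would conclude that the transcript is probably present in the notochord at 30 minutes, and that its timing is otherwise unresolved. I am confident that this experiment cannot distinguish a brief pulse from continuous expression, so I would not use it to choose an early inhibitor window. I would first hybridize longitudinal sections from all four groups, exposing the notochord equally, with a probe for a steadily expressed notochord transcript on neighboring sections. If that control stains throughout while your gene still rises and falls, I would accept the pulse.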